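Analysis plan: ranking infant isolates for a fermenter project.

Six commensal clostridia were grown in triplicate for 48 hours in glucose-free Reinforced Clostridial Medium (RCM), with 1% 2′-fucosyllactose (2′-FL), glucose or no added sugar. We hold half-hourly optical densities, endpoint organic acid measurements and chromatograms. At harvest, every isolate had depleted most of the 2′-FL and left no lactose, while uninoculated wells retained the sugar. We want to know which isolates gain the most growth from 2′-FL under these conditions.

Compare each isolate's growth with and without 2′-FL in RCM, and rank the differences using the existing data.

A second medium is needed when a strain appears negative and the aim is to say whether it can use the sugar at all. Clostridia can grow well on glucose in RCM, gain nothing from 2′-FL there, and still consume it in yeast-Casitone medium, although the evidence is limited to one species. Such a negative calls for retesting and a residual sugar measurement. A GH95 fucosidase gene strengthens the suspicion mainly if the enzyme is predicted to be secreted or a fucosyllactose transporter is also encoded.

Here, every isolate removed the sugar in RCM, so there is no negative to explain. The uninoculated wells exclude spontaneous breakdown, and the absence of lactose indicates that the cultures went beyond cleavage. The analysis will proceed as follows.

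1. Subtract the matching uninoculated blank from each optical density reading, and inspect the curves for artefacts.

2. Integrate each curve from 0 to 48 hours. For every interval, multiply the mean of its two readings by 0.5 hours, then add the intervals together.

3. For each isolate, subtract the mean no-sugar area from the mean 2′-FL area. For independent triplicates, the standard error is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of the two sets of areas.

4. Compare acetate and butyrate with the same isolate's no-sugar values to confirm fermentation. Any leftover fucose is compatible with use of the lactose portion.

5. Record an isolate as a user where sugar loss accompanies extra growth or acids, and state the extent of that loss.

6. Rank the growth gains, leaving the order unresolved where differences fall within replicate variation.

The ranking will be reported for RCM, without extending it to other media or to the infant gut.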